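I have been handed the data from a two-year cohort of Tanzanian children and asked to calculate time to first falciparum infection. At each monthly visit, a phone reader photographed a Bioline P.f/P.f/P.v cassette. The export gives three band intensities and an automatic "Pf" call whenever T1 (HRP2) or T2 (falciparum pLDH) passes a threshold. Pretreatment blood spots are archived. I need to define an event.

Each call starts with antibodies capturing antigen on a strip, and the camera only measures the resulting colour. It therefore inherits any cross-reaction. On this cassette, T2 without other test lines seems to be the typical result for malariae and ovale. If I accept the automatic calls, those infections will end a child's follow-up early and inflate falciparum incidence.

I will rebuild the variable from the individual bands. T1, with or without T2, counts as falciparum. T2 alone becomes "malaria positive, species unresolved", and I must not let it stand as even a tentative falciparum event. Could a higher threshold help? No, because intensity does not identify species.

I will request four-species PCR on those spots and flag any ovale to the clinicians for relapse assessment. For visits that remain unresolved, I will show estimates with and without them.

Laboratories have reported conflicting results, and our low-density infections may cross-react less often. I should tabulate band patterns against PCR in this cohort before claiming how large the bias is.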